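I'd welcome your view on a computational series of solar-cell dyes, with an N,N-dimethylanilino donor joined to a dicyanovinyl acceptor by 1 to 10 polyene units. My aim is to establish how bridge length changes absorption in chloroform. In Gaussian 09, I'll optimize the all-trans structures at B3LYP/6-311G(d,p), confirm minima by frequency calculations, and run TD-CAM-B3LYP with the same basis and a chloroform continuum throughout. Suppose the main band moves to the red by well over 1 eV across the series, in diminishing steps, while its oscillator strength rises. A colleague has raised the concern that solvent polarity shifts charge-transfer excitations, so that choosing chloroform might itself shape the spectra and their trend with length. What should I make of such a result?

Every dye shares the same solvent model, but its effect need not cancel exactly, because charge separation and polarizability change with length. To create the trend, however, the solvent shift would have to vary by over 1 eV across the series. In weakly polar chloroform, the whole shift is roughly a few tenths of an electronvolt, and its variation is smaller. Moreover, absorption in chloroform is the stated target, so that contribution belongs in the answer.

A second error that may not cancel is B3LYP's tendency to underestimate bond-length alternation in longer polyenes. This could exaggerate the red shift by roughly a few tenths of an electronvolt, but would not create or reverse it. Using CAM-B3LYP for the excitations limits the more serious underestimation of long-range charge-transfer energies.

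The result should be read as a real bridge-length effect in chloroform. Extending conjugation lowers the excitation energy, the steps diminish as the gap approaches a finite limit, and the growing transition dipole strengthens the band. The trend is more reliable than any individual band position. Gas-phase calculations could quantify the solvent's share, but the conclusion does not depend on them.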